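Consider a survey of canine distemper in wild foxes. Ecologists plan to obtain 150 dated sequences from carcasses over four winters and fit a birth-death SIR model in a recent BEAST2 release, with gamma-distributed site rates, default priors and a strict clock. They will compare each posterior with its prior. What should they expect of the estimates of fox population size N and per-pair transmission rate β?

Begin by asking what the observations can distinguish. Here two unknowns share control of one visible behaviour. In such cases the data exclude many combinations, so posteriors move away from their priors, yet a long ridge of nearly equivalent solutions remains. An estimate may lie on that ridge and still be far from the truth. For the foxes, the visible behaviour is early epidemic growth, and the ridge follows constant βN.

Where an estimate lands cannot be deduced from this. Under default priors, version 2.1.3 can land at around five times the real N and one tenth of the real β, while handling removal and sampling well. This behaviour is unexplained and is not found consistently across laboratories. With a newer release and winter-only sampling, the ecologists should regard too many foxes and too little transmission as a possibility to investigate.

They should simulate epidemics with chosen values of N and β, sample 150 sequences over four winters, and analyse the alignments exactly as planned. They should also fit both simulated and real data by approximate Bayesian computation with a tree-shape kernel. Under ideal conditions this can recover β well and N to within about 20%, although it is weaker for removal and sampling. Those two rates should stay with BEAST2, while N and β should come from whichever method recovers the chosen values.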